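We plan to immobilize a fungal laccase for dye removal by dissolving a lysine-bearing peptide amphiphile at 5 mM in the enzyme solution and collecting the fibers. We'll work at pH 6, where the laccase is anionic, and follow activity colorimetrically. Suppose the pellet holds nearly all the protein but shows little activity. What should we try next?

Your enzyme would be present throughout construction of its carrier, including the early period when much of the peptide is loose. Unassembled components can inhibit a protein that tolerates the final structure, as certain dipeptide conjugates do with RubisCO.

For laccase this is only a suspicion, since blocked active sites or precipitation could look similar. But changing peptides immediately might mean discarding good fibers over the order of mixing.

Assay laccase alone, with freshly dissolved peptide, and with isolated fibers at the same peptide concentration. A loss confined to fresh peptide would implicate the monomer. In that case, grow the fibers without enzyme for three days at room temperature after brief sonication. Sediment them at about 400,000 g for an hour at 4 °C, pour off the residual monomer, and resuspend in clean buffer. Add laccase last, for 16–20 hours at 4 °C.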